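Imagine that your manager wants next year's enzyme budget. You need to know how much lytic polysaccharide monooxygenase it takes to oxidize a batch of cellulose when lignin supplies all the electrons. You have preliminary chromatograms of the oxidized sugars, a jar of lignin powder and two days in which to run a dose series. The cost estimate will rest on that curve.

Most of you would warm the lignin with the cellulose a day early, since dissolved phenolics seem to deliver the electrons. Yet that can reduce yield with nothing discarded, inflating your budget. Soak and wash the lignin, and expect barely any product. Instead, leave it dry until you mix lignin, cellulose, buffer and enzyme in one sitting. Support for this is slim and labs disagree, so try both schedules in replicate, with equal time on enzyme. Premix only if blank-corrected product, premixed divided by fresh, comes to about one or more.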